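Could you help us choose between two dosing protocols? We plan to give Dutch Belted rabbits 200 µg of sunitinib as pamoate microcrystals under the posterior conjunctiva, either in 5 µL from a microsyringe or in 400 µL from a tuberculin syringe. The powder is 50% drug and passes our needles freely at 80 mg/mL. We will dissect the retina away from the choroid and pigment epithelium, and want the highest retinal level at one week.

Drug bound to melanin in neighbouring layers would normally be the first worry, but your dissection deals with that.

What separates the protocols is how far one slowly dissolving supply is spread. Enlarging a reservoir's footprint gives it more contact with its destination, but also with everything else that can drain it. If the drains gain more than the destination does, delivery falls.

Your useful surface is the sclera, and the drains are the blood vessels and lymphatics of the conjunctiva. Geometry alone can't say which gains more, but for this formulation the balance goes against the large bleb. Choosing 400 µL for its coverage could cost you most of the retinal exposure available from that dose.

A small, concentrated injection can put several times more drug in the rabbit retina at a week than a large, dilute one. Slower clearance is probably the reason, although that is untested and large blebs may also leak. The evidence is too thin to name an ideal volume.

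Take the 5 µL option. Your dose is 400 µg of powder, which fits that volume exactly at 80 mg/mL. Resuspend just before loading, and assay several shots expelled through the actual needle, because settling and dead space matter at this scale. Once those reliably contain 200 µg of drug, inject at the posterior site and record any reflux.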